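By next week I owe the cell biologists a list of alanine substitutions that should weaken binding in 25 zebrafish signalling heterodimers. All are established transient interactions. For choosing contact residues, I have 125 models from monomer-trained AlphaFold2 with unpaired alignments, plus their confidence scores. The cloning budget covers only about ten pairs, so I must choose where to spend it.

Wrong poses in such predictions often have well-folded chains that barely meet, probably explaining why interface energy identifies usable models better than confidence does. Interface pLDDT hardly outperforms pTM and approaches energy only for high-accuracy poses.

Before choosing residues, I will therefore apply Rosetta FastRelax with unramped coordinate constraints on backbone and side chains, followed by REF15 InterfaceAnalyzer. Mutations will come from models with cross-interface energies near −16 Rosetta units or lower. Other groups' experience varies, so I will verify this filter on similar solved complexes before ordering primers.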